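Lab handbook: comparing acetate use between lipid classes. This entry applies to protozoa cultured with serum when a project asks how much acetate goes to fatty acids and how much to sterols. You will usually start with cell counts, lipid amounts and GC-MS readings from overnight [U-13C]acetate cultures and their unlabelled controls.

1. Divide independently estimated tracer carbon by pool carbon to predict enrichment. This is the crucial check, because scavenged lipid enlarges a pool without labelling it. In procyclic trypanosomes, similar acetate inputs can visibly enrich endogenous sterols yet leave the much larger fatty acid pool at background.

2. Choose 14C if the prediction approaches control scatter, because its natural background is negligible.

3. Label about 10^8 cells for 16 hours in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate. Fix glucose, threonine and leucine, since they also supply carbon.

4. Extract, transesterify in methanol and sulfuric acid (40:1, 80°C, one hour), and run thin-layer chromatography so that each class can be counted separately.

5. Divide band dpm by medium dpm per nmol of total acetate, hours and cell number to compare retained label.

6. Inspect sterols individually by 13C, because imported cholesterol dilutes their average.

7. Record flat fatty acids as below detection, and check their upper bound against the radiolabel rate. The dilution explanation is unconfirmed and rests on one strain.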